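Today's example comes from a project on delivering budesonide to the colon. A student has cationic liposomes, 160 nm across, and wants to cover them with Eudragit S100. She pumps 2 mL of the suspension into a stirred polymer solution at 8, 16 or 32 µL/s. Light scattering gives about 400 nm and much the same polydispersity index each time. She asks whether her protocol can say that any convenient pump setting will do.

Not yet. Even her quickest addition takes a minute. Early vesicles probably turn negative and catch the positive latecomers, so all three batches could be equally clumped. She should shoot the liposomes into vigorously stirred excess polymer within a few seconds, letting them reverse charge together, and compare size and polydispersity across replicates. Only if that brings no improvement can she dismiss rate. And if clumps remain? Too little polymer causes aggregation, but more isn't always better, so she should try both a weaker and a stronger solution.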